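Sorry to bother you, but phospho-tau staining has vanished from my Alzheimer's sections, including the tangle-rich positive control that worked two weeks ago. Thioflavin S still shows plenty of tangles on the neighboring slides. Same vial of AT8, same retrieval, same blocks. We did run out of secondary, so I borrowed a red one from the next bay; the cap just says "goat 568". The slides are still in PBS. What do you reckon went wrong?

The borrowed secondary is my bet. AT8 is a mouse IgG1, and "goat 568" probably means raised in goat, which doesn't tell you its target. It could easily be anti-rabbit, or even anti-goat. Ask the next bay for the original vial or datasheet. You need anti-mouse IgG (H+L) or anti-mouse IgG1, as one specific for another subclass won't work.

Your slides are very likely rescuable, because the AT8 should still be bound. Keep them in PBS at 4°C, and try the positive control first. Wash it, add a known anti-mouse secondary at about 1:500 for an hour at room temperature, then wash three times for five minutes. If tangles appear, do the rest. If the borrowed antibody proves to be anti-goat, avoid a goat-raised replacement and use donkey anti-mouse.

If it really was anti-mouse, check the imaging, especially if your usual secondary is a different colour. The 568 dye needs excitation around 561 nm or a suitable red filter set. Next, test the borrowed aliquot with a mouse primary that you know works, in case it has gone off.

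Should the control stay blank with a proven secondary, stain a fresh section with newly diluted AT8, then try a new vial. Thioflavin S confirms that the tangles are there, but says nothing about whether the antibody is still good.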